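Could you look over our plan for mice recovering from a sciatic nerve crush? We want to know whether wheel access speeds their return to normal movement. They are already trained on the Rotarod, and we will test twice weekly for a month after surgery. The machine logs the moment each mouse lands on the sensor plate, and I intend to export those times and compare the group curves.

A short time arises either when a mouse tries and falls or when it hops off or never holds on. The sensor cannot tell which, so refusals add noise and can hide differences. Since the forelimbs are uninjured, specify beforehand that an attempt means forepaw grip with effort. Record that, blinded, before each time. Allow two retries, then leave refusals blank, but keep zeros from real attempts. Commit to averaging attempts, reporting refusals per group, and checking the result with refusals as zeros. This criterion is unvalidated, so pilot it with two video raters.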